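It is tempting to conclude that an optical muscle monitor sees past body fat when its near and far detectors agree. But light reaching either has travelled through that fat, so both probably understate the muscle's loss of oxygen.

Software can offer equally hollow reassurance. A network trained on computer-made dye mixtures can score superbly on others made the same way, yet fail on real ones, probably by trusting tiny spectral differences. Each check inherits the weakness that it ought to expose.

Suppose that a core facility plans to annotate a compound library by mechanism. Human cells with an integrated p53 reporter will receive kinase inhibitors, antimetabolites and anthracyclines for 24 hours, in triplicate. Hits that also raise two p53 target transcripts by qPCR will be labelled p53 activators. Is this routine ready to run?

Here too the check resembles the thing checked. Both assays depend on chromatin, as both detectors depend on light crossing fat, and passing qPCR may be as easy as passing another synthetic test. Anthracyclines slip between DNA bases and can dislodge histones, probably freeing stress genes to fire. The list of activators could come out too long.

Doxorubicin and other nucleosome-destabilizing intercalators can activate an integrated reporter without p53, and at least one induces the cell's own targets that way. Agreement alone cannot justify the label. Since laboratories have had mixed results, the facility should look for the effect in its own cells. It should retest DNA-binding hits in matched wild-type and p53-knockout lines, alongside etoposide, which breaks DNA without evicting histones and should work only in the wild type. Only hits silenced by the knockout should be labelled p53-dependent.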